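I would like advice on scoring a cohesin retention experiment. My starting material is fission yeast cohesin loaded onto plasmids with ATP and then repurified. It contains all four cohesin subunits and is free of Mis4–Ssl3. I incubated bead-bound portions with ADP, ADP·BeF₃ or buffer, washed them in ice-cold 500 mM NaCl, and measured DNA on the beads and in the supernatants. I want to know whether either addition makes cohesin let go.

The standard approach counts circles that survive cold salt as held by loaded cohesin. Its weakness is that cohesin, its loader and ADP·BeF₃ can together enclose DNA before loading is complete, giving a signal that takes prolonged warm salt treatment to remove. That enclosure needs the loader as one of its walls. Your complexes were loaded with ATP and separated from Mis4–Ssl3 before they met the analog, so the standard scoring is appropriate.

For each portion, divide the DNA left on the beads by the DNA bound at the start of the incubation. Compare the ADP and analog values with the buffer value, which accounts for spontaneous loss and handling. Check that bead, supernatant and wash DNA add up to roughly the starting amount.

If an addition lowers retention reproducibly, confirm that cohesin itself stayed on the beads and that the freed plasmid is still circular. Those checks exclude antibody dissociation and DNA breakage, and you can then report the extra loss as release from cohesin.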